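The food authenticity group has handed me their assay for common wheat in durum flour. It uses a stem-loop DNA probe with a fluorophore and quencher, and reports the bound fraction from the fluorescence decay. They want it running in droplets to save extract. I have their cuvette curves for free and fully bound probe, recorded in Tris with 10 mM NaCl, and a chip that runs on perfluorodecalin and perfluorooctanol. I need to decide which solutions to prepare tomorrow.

I should make everything up at 150 mM NaCl, including the extract stream, and record new reference curves. My first sample will be 1 µM probe in 25 mM Tris, pH 7.5, with that salt and 0.2 mM MgCl2.

Copying their buffer would be quicker, but a labelled stem-loop can give a distorted decay at low salt in this carrier. A cuvette has no oil interface, so good behaviour there cannot reassure me. My fit could report the distortion as a change in the amount of wheat target.

I will measure free and saturated probe in both formats and compare each lifetime and amplitude. Differences of about 0.03 in amplitude fraction, 10–20% in free-probe lifetimes and 3% in duplex lifetime are reasonable. Equilibrated samples must also read the same all along the channel.

The support for 150 mM comes from just one hairpin, and this probe may need more. If the formats differ, I will step up the salt in both. Should that fail or spoil target discrimination, I will try a surfactant that passivates better and repeat the checks.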